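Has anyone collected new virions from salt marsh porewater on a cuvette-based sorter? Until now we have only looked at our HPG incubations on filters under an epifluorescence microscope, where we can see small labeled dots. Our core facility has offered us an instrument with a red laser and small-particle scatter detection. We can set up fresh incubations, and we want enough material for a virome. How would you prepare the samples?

Use a six-hour click reaction with oxygen excluded and the azide dye kept very dilute. A microscope can gather light over a long exposure, whereas a sorter sees each virion for microseconds. Dots that look convincing after the usual 15–30 minutes can disappear into cytometer noise.

Going longer under these conditions can improve brightness and actually decrease background. Nobody knows exactly why the background falls, although low dye probably reduces nonspecific binding. Argon keeps the Cu(I) catalyst active and should help protect the DNA.

1. Incubate porewater with 10 µM HPG, alongside a portion without it. Five days is a reasonable first try.
2. Collect the particles on 100 kDa filters and exchange into 0.02 µm-filtered PBS three times.
3. Purge your buffers and reagents with argon, then make the cocktail fresh. Final concentrations in roughly 250 µL are 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate, 25 mM aminoguanidine and **0.1 µM AF647-picolyl-azide**.
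4. Close the tube with minimal headspace and give it **six hours** at room temperature, away from light.
5. Clean up on 100 kDa filters and apply SYBR Gold. Hold at 4 °C for no more than 12 hours before sorting.
6. Plot AF647 against side scatter and place the cutoff above the HPG-free sample, reacted equally long. Watch that sample for chlorophyll, which shares the channel.
7. Open the collected virions with liquid nitrogen freezing and alkali, then run multiple displacement amplification.

This timing rests on limited experience with coastal water, so verify it in porewater. Run labeled and unlabeled aliquots for both 30 minutes and six hours at identical instrument settings, and go short only if the positives separate well. Confirm both stains microscopically after sorting, and compare viral contigs from equal particle numbers at equal depth.

Your virome will underrepresent RNA viruses and genomes smaller than 10 kb. Genome integrity needs its own test if it matters to you.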